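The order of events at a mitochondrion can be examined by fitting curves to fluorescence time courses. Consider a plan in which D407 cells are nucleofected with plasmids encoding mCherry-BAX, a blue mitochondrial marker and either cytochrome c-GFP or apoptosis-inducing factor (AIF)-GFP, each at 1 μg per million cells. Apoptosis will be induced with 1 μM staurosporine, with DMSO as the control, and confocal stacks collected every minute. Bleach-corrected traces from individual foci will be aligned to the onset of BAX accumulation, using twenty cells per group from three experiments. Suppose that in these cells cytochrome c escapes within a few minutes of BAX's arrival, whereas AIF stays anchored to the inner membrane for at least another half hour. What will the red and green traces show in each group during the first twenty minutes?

Red fluorescence reports BAX gathering at a focus, while green reports how much of the tagged protein remains in that mitochondrion. Could the extra cytochrome c or AIF itself alter BAX recruitment? Both are held inside mitochondria until the outer membrane opens, and both act downstream of BAX. Released cytochrome c could feed back through caspases, but both groups already release their own. Aligning the traces to BAX onset also removes any shift in when recruitment begins, and a modest change in its steepness would not erase the gap between a few minutes and more than half an hour.

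In both groups, then, the red trace will rise in a similar sigmoid towards a plateau. In the cytochrome c-GFP cells, the green trace will drop sharply within the first few minutes, while red is still climbing, and stay low as the protein disperses through the cytosol. In the AIF-GFP cells, green will remain near its starting level for the full twenty minutes.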